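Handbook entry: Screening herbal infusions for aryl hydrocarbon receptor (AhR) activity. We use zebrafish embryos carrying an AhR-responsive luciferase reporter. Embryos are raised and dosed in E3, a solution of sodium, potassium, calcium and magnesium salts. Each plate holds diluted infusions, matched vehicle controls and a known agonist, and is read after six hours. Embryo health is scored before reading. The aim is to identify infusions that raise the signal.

1. Check the exposure fluid. Even dark-stored DMEM can raise AhR reporter background a few hundredfold, and fetal bovine serum suppresses this unpredictably. Short cell exposures therefore belong in phosphate-buffered saline or pure adult human serum.
2. Keep these embryos in E3. It contains only salts, so activation by culture medium cannot arise.
3. Divide each healthy embryo's signal by the vehicle mean, as usual, because that baseline is appropriate.
4. Name E3 in the report, since agonist rankings can reverse between fluids.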